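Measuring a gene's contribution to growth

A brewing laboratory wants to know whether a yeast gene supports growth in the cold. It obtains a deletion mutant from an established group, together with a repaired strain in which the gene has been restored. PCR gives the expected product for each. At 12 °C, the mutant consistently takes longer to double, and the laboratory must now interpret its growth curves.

Before crediting the gene, sequence the whole genomes of both cultures used for the curves. Strains can carry the correct target alleles yet differ elsewhere, because subculturing accumulates mutations, colony picking fixes them, and tubes get confused. Local PCR misses these differences, while replicates reproduce their effects. Align both read sets to one reference and list the variants unique to each strain. If only the deletion separates them, attribute the slow growth to it. Otherwise, rebuild the pair from one clone, resequence it, and measure again.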